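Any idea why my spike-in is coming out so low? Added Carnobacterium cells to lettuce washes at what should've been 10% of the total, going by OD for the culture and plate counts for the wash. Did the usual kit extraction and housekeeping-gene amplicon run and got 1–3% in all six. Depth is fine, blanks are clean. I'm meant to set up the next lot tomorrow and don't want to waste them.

Most likely your 10% was an overestimate. Plates miss dead, injured and unculturable cells whose DNA still amplifies, and a wash holding four to ten times its plate count would explain your result. A borrowed OD conversion can add severalfold error, so plate the spike culture too.

Next comes poor lysis, since Carnobacterium is tougher than the Gram-negatives that dominate lettuce. Add bead beating with 0.1 mm beads for two 45 second bursts, or lysozyme at 20 mg/mL for 30 to 60 minutes at 37 °C.

Third is primer or assignment bias. Check primer matches against your strain today, look for its reads among those discarded or unassigned, and exclude plant reads from the total. If you use broad degenerate gyrB primers, most Carnobacterium reads can come from the paralogue parE, and dropping them could explain the whole gap. In that case, recount today with both genes summed for each species and in the total.

To separate these, extract one spiked wash with and without extra lysis, and also add Carnobacterium DNA to unspiked extract at 10% of total copies by qPCR. Improvement with lysis implicates extraction, a low DNA spike implicates PCR or analysis, and neither leaves your counts.

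Go ahead tomorrow, using the same dose plus bead beating, with an unspiked control. Freeze spare unspiked pellets and spike aliquots at −80 °C so you can repeat anything. A steady 1–3% is a useful spike level for comparing loads, though absolute numbers need that calibration.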